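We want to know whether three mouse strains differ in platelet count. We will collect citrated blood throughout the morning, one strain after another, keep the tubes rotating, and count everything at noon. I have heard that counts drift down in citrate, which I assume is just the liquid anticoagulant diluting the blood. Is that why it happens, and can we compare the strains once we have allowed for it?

The first strain bled will spend the longest on the rotator, so strain and handling are confounded. To see why that matters, follow a count from the animal to the analyzer.

Let P be the circulating count. Adding one part of citrate to nine of blood gives about P/1.1. This happens once, at collection, so dilution cannot explain a continuing fall. If a fraction L of the platelets then escapes counting, the reading is

C = P × (1 − L) / 1.1.

Multiplying by 1.1 leaves P × (1 − L). The apparent ratio of two strains is therefore their true ratio multiplied by (1 − L₁)/(1 − L₂).

In human blood the reason for L is known: platelets clump. On a Sysmex XN, three hours of gentle rotation costs about 30% in citrate or magnesium sulfate, standing costs about 15% in citrate, and EDTA counts hardly move. Whether mice behave similarly needs checking, but if they do, identical strains could show a ratio of 0.7 through bleeding order alone. Because L varies widely between samples, a fixed factor cannot remove it. You have to keep it small.

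1. Use EDTA if the experiment allows it and it does not clump the animals' platelets.
2. Otherwise, keep citrate tubes upright and still, inverting only at collection and before counting. Count immediately and multiply by 1.1.
3. To justify a delay, count paired tubes from about ten mice, covering all three strains, at once. Rotate one of each pair, stand the other, and recount after the longest wait.
4. Accept only handling that averages within about 4.5% of the fresh count. If rotation fails, drop it, and if standing fails, count sooner.
5. Record the handling of any agitated sample that reads low, and repeat it on fresh blood.

For this comparison, interleave the strains and count each mouse as it is bled.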